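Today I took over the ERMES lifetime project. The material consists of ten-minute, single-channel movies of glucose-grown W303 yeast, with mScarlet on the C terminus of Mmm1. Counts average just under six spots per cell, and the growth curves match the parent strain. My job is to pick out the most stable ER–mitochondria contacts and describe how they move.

The only label here is on Mmm1, which worries me. Tagged this way, it forms spots detached from mitochondria and lacking detectable ERMES partners in roughly a quarter of cells, despite reassuring growth and counts. My steadiest track could be one of those, since persistence is no proof of a contact. I will film endogenously tagged Mdm34 with a matrix marker and keep tracks that adjoin mitochondria in individual slices throughout. I cannot verify each spot in the old movies, so I will describe those only as tracks of Mmm1 foci.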